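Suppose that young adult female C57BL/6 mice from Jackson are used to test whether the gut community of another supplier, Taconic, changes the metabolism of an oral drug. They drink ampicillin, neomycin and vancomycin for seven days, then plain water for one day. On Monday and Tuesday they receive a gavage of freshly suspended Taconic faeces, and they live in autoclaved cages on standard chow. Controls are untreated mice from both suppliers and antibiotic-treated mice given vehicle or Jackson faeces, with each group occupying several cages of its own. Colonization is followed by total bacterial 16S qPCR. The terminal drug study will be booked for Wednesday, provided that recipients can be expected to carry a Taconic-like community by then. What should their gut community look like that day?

Wednesday falls only 48 hours after the first gavage and 24 hours after the second. Is that long enough to rebuild a community? Fast growers doubling every hour or two could restore total numbers, but the proportions depend on what conditions they meet.

Are the antibiotics really gone after one day of water? Oral vancomycin and neomycin are barely absorbed and reach very high gut concentrations. Antibiotic treatment also enlarges the caecum and slows transit, and mice eat their droppings. If vancomycin began at a hundred times an inhibitory concentration, clearing 90% would still leave ten times that level. Monday's inoculum could therefore be selectively filtered, leaving susceptible anaerobes only a day to grow from Tuesday's dose.

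Is the gut otherwise empty and ready? Some Jackson organisms will survive, and a remnant of one in a thousand needs just ten doublings to recover. Depletion also leaves more oxygen and free sugars available, favouring facultative organisms from either source. Strict anaerobes that depend on cross-feeding generally settle later, over days to weeks. Since drug metabolism can rest on a few species, and host enzymes need time to respond, partial resemblance may be insufficient.

Could cage effects or stray contamination mislead us instead? Separate, replicated, autoclaved cages handle those reasonably well, and the Jackson gavage controls for the procedure. But would the qPCR reveal incomplete transfer? It counts 16S copies regardless of their owner, including dead cells and inoculum passing through. A bloom of a few taxa could thus read as full colonization, and unchanged drug metabolism would wrongly suggest that the supplier's community is irrelevant.

On Wednesday I expect a transitional, uneven community, containing some Taconic organisms but probably dominated by a few fast growers, even if total load looks normal. I am fairly confident of that risk, though unsure which taxa will dominate. Book the study about two to three weeks later, and confirm resemblance to the donors beforehand by 16S sequencing.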